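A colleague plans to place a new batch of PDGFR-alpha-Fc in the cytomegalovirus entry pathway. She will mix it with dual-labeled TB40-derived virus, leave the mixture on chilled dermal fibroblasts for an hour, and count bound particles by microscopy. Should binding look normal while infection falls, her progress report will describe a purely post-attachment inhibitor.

Most people would start with that cold count, but it may miss an effect. At 37°C the decoy halves the particles fibroblasts retain, while the evidence for normal cold binding is thin. Using one stock and dose, she should compare treated and control counts after 20 and 90 minutes on ice and after 20 minutes at 37°C, with and without a 100-minute chase. She should score envelope-free capsids separately for penetration. A deficit arising only after the chase means loss after binding. An immediate one means her report should include impaired attachment.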